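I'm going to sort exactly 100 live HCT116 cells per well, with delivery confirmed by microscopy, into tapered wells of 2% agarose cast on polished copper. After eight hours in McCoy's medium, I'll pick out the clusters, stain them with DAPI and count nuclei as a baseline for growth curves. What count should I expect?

Dispensing scatter is the usual concern at such low numbers, but confirmed sorting removes it.

What remains is that you count once before a journey and once after it. Particles funneled along a surface can wedge in its flaws whether or not they bind to it, so precision at the entrance doesn't guarantee the number at the end.

Your funnel is a gel that may tear as it leaves the copper. Expect counts that may fall well short of 100, even in tidy clusters, and that could be misread as death after sorting.

At most 100 cells can found each cluster, although eight hours of division could raise the nuclear count by up to about a third. Demolding can leave non-adhesive agarose rough enough to trap 10–50% of cells, largely for days, despite polishing. That would mean 50 to 90 cells before any division, but the range is too poorly established to predict your wells or correct your data. Before picking, image several wells per casting batch from top to bottom. Subtract the cells outside each cluster from 100 to estimate its founders, and use the nuclear count, which division may make somewhat higher, as your eight-hour baseline.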